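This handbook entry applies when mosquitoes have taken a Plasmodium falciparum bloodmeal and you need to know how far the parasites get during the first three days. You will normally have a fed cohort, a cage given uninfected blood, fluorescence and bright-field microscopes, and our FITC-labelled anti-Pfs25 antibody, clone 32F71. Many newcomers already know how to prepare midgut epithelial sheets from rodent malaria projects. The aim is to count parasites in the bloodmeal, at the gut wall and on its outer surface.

A hasty result from paraformaldehyde-fixed sheets could record heavily infected guts as empty. Clone 32F71 apparently fails to recognise ookinetes fixed this way, and uninfected controls cannot expose the failure because they are blank anyway. An altered epitope is the probable but unproven cause.

1. Test detection first. Split known infected material, such as bloodmeal ookinetes, and compare unfixed staining with your intended fixation, alongside uninfected controls. Only positive material can reveal lost binding. Do not assume that brief fixation is safe or that fixed oocysts will stain.

2. For bloodmeal stages, air-dry homogenate on coated slides, fix in ice-cold acetone for two minutes and stain. Binding survives, although position is lost.

3. For invading ookinetes, collect blood-filled guts at about 28–32 hours. Cut complete, oriented series of 2 µm sections, stain with Giemsa and examine at 400–1000×. This needs no antibody. Allow 300–400 sections per gut, and follow each parasite between sections so that you count it once.

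4. Score parasites that have not entered the epithelium, those inside it and oocysts separately. Many at the wall have yet to invade, so a pooled count overstates invasion.

5. If you need flat sheets, first validate another antibody, acetone fixation or staining before fixation. None is established for sheets, although other Pfs25 clones may tolerate aldehydes.

6. For early oocysts, dissect at 56–62 hours and stain intact, unfixed guts with FITC-32F71 in PBS. Omit detergent because Pfs25 is on the surface. Titrate the antibody and start with 30 minutes at room temperature, a time borrowed from homogenates that may need adjusting.

7. Wash, mount in a known orientation and image promptly within containment, since the tissue is unfixed. Count round, green-rimmed bodies on the basal surface.

8. Keep some of the cohort for conventional day 10 oocyst counts. Plentiful oocysts after blank early preparations mean that detection failed. Lower late counts can reflect oocyst death in some parasite and mosquito combinations.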